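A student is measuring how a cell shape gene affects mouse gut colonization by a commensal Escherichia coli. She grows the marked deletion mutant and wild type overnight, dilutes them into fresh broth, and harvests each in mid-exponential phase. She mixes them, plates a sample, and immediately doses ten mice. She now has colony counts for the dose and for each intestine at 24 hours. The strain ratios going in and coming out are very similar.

**1. When can a competition like this understate a shape gene's contribution?**

It can happen when the dose consists of stationary-phase cells. Some mutants regain normal form when growth stops, and may then withstand early gut stresses that would harm them while dividing. How common this is remains unknown, but it is the reason to test growing cells before dismissing a gene on overnight cultures alone.

**2. Does that concern apply to her measurement?**

No, it does not. Her overnight cultures were only starters, and both strains were growing exponentially when she collected them for dosing. Stationary-phase recovery therefore cannot account for her result. She can analyze the counts as usual without dosing more mice.

**3. What should she calculate and conclude?**

Each animal's competitive index is (mutant/wild type recovered) / (mutant/wild type inoculated). She should average the logarithms, calculate a confidence interval, and transform back. A geometric mean close to one with a narrow interval supports the ordinary reading: with exponential-phase inocula, the gene contributes little to colonization in this model at 24 hours.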